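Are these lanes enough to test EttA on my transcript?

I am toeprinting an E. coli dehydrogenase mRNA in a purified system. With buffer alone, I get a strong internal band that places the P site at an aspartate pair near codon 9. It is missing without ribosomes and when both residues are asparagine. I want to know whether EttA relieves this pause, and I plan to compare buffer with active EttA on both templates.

Yes, go ahead. That comparison can fail when an acidic motif leaves no band without the factor, probably because ribosomes drop off. You would then add the ATPase-deficient mutant EttA-EQ2 to capture them. Your buffer lane already shows a ribosome-dependent, motif-specific band, so these ribosomes stay put and need no trap. Run both templates with buffer or 5 µM active EttA, keeping your ribosome-free control, a ladder and an initiation marker. If active EttA clears the internal band, read that as rescue of a stable stall.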